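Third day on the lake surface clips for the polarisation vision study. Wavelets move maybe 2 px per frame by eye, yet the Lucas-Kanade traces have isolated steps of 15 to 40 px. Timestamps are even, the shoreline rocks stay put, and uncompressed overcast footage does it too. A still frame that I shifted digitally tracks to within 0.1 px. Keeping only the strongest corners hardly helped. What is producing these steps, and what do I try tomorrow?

Most likely the tracker is hopping between wavelets. The features on water are mostly reflections of the sky, even under cloud, and they appear, merge and vanish as the surface slope changes. Lucas-Kanade assumes that a patch keeps its appearance, so when one disappears a small window can settle on a similar patch nearby. Your shifted still works because its pattern never changes, and strong corners don't help because they are often the most fleeting highlights.

The image pyramid probably makes the jumps so large, since a 2 px mistake at one eighth scale becomes 16 px at full size. To check, view ten jumps frame by frame. If the original feature dissolves, the window held too little lasting pattern. If it survives and the point leaves it, the search is reaching too far.

Tomorrow, start with an existing clip and use a much larger window, about 129 by 129 px, with no pyramid (maxLevel 0 in OpenCV, NumPyramidLevels 1 in MATLAB). This pools many wavelets and keeps the search nearby, though it runs slower and averages away finer motion. The best size depends on your footage, so compare 31, 65 and 129 px, and go smaller only if jumps stay equally rare.

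Track each step forwards and then backwards, but allow it to miss its starting point by about 8 px, since a subpixel limit can reject most water tracks. End the track beyond that, or if it differs from its neighbours' median step by more than about 3 px. Detect fresh points every few frames and expect short tracks. Don't smooth across jumps, as that spreads the error into good data. Record the fraction rejected in each condition, because polariser angle changes the reflections and could bias your comparison.

If too few tracks survive, film at two to four times the frame rate, with exposure locked at about 1/500 s or shorter, so the pattern changes less between frames. The fallback is cross-correlation of 32 to 64 px patches, averaging the correlations over about a second, or a space and time Fourier analysis for speed by wavelength. These measure the motion of the visible pattern, which is probably what matters for a vision study. If you need the water's own drift, track floating markers.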